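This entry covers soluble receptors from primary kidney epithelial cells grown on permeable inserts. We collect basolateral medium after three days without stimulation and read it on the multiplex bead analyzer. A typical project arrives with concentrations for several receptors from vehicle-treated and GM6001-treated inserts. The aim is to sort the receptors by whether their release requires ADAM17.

1. Keep receptors that ignored GM6001 on the panel. Like BB-94, it can leave slow, ADAM17-dependent shedding mostly intact despite generous daily dosing. Evidence across substrates is lacking, so check each one genetically.
2. Establish two independent lentiviral ADAM17 knockdowns before seeding, because siRNA may wear off. Include non-targeting, empty-vector and untransduced cells to reveal transduction effects.
3. Blot matched inserts when collection begins and ends, since depletion must last throughout.
4. Collect for 72 hours from two isolates, with at least three biological replicates to capture variation. Correct for cell number, then compute 1 − (knockdown ÷ non-targeting control) for each receptor.
5. Compare separate TIMP-1, TIMP-2 and TIMP-3 adenoviruses with empty virus, because sensitivity to TIMP-3 alone supports ADAM17. Titrate against caspase-3 activity, as apoptosis confounds the readings.
6. Score a receptor as dependent when both hairpins lower it, regardless of the drug result. Score it as largely independent only when strong depletion changes nothing and the confidence interval excludes a meaningful drop. Leave other outcomes unresolved, since they support neither label.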